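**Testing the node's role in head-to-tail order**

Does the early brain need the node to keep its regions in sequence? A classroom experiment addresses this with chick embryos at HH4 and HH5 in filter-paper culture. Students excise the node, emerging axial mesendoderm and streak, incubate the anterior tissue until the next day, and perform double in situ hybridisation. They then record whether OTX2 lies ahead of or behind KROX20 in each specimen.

Commonly the wound is left open inside a roomy boundary, which allows movement to masquerade as reversed polarity. The separated neural folds advance, meet and bulge backwards through the vacant midline, often delivering OTX2 tissue behind KROX20.

Two measures, used together, counter this. After removing yolk and saline, **nudge the sides into contact** with an eyelash knife. Then **fence the whole explant closely** with small burns in the vitelline membrane, made with a soldering iron at about 250°C. Practise to find a spacing that prevents gaping without scorching cells. Verify contact, sketch the orientation and culture for about 24 hours.

The midline should heal with OTX2 foremost. Expect roughly a third of explants at these stages to lack KROX20, leaving their order unscorable. Stain also for CHORDIN and score positives separately. Include closely fenced intact embryos and stage-matched explants retaining the node.

Inversion rates have not been measured, so investigate exceptions by time-lapse. Normal order in CHORDIN-negative specimens means only that coarse patterning no longer needed the node after surgery.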